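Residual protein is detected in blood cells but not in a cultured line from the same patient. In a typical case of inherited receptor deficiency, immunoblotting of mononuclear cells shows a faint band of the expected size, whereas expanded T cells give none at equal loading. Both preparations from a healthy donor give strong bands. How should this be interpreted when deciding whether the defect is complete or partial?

Treat the defect as unresolved, because absence in T cells does not establish complete deficiency. The faint band most likely comes from cells lost during expansion, such as monocytes, B cells or platelets, and could be either residual receptor or a cross-reacting protein. Revertant cells are less likely, but a negative line does not exclude them: in LFA-1 deficiency, at least, revertant memory T cells can fail to divide and be overgrown. Check uncultured cells by flow cytometry for a small positive subset.

Blot sorted fresh populations alongside matched healthy cells, using an antibody to a second epitope and, ideally, a knockout control of the same lineage. A dilution series of healthy lysate shows how much protein you could be missing in the T cells. If the band is real, check the positive population for leaky splicing or reversion without expanding it first.

Function should decide the classification, since residual protein may be inactive. Test fresh cells across a wide ligand range. Reproducible receptor-dependent responses indicate partial deficiency, unless confined to revertants, whereas none at saturating doses supports complete deficiency.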